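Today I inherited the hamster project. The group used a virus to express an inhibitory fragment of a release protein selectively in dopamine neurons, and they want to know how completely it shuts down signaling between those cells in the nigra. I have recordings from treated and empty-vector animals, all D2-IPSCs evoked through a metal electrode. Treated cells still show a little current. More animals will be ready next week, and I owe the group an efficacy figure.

My first impulse is to divide the group means, but what else does that electrode excite? Norepinephrine axons run through the midbrain, their transmitter can activate D2 receptors, and they don't carry our fragment. A small slice of the normal response could therefore be half of what remains, making the tool look weaker than it is. Normalizing to a D2 agonist won't help me, since the receptors are shared.

I have no figure for hamsters, so I can't just subtract a borrowed percentage. I need next week's animals, from both groups.

With one cell per slice, I'll stimulate every minute and average three peaks at each stage. Baseline comes first. Next come eight minutes in 1 µM UK14,304, to quiet those axons through α2 autoreceptors. Last come eight minutes in 1 µM idazoxan, where a rebound will distinguish suppression from a fading recording.

Using animal means in UK14,304, I'll calculate efficacy as 100 × (1 − treated/control) and list the raw figure alongside it. I expect similar absolute drops in both groups. Whatever persists could still include incompletely suppressed axonal input.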